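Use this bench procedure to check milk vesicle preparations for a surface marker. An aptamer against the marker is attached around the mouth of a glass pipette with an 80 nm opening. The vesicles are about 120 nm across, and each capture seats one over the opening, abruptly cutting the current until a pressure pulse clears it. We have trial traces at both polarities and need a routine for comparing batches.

1. Choose the polarity with the clearest steps, even if it carries more current. Favoring the smaller current matters when a switching aptamer layer changes both charge density and permeability in a narrow rectifying pore, leaving the larger current almost unchanged. Here a vesicle physically plugs the opening, so that reasoning does not apply.
2. Keep voltage, pressure and particle concentration constant, because each affects arrivals.
3. Count captures per minute of open-pore time, since a covered tip cannot capture again.
4. Repeat with a scrambled aptamer to estimate nonspecific plugging before comparing batches.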